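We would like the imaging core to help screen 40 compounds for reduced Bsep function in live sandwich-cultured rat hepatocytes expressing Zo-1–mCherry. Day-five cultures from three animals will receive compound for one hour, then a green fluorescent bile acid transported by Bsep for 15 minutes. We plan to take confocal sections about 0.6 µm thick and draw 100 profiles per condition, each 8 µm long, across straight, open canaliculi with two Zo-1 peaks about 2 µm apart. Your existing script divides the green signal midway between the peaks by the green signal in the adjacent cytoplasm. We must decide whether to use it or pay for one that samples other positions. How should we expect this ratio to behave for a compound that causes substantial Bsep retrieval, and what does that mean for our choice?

What is the script actually measuring? The green signal is transported bile acid, and the midpoint between the Zo-1 peaks lies in the lumen. Substantial Bsep retrieval should reduce delivery there while leaving as much or more substrate in the cells, so the ratio should fall.

Could retrieval hide between the sampled positions? That would worry me if the label were on Bsep, where a small shift into subapical vesicles might be missed. Here, the consequence is a dimmer lumen. Even if retrieved pumps loaded nearby vesicles with dye, that would tend to raise the denominator and lower the ratio further.

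Could blur conceal the loss? With peaks 2 µm apart, the midpoint is about 1 µm from either side, comfortably beyond confocal lateral resolution. Sections 0.6 µm thick through open canaliculi also limit contamination from above and below. Nor can dye secreted before treatment mask the effect, because the compound goes on first.

Would choosing open canaliculi exclude the responders? It could miss compounds that collapse them, but retrieval does not require collapse, and Zo-1 lets me find a lumen even when it contains no green signal.

What else could lower the ratio? Direct inhibition or ATP depletion could, but both do reduce Bsep function. Reduced uptake should dim both compartments, which the ratio partly corrects. Leaky junctions could drain the lumen despite working pumps, so a low ratio would not prove retrieval. Would other sampling positions separate these causes? I see no reason they would, since they would still report where the dye is without locating the transporter.

So which script do I choose? I would use the existing one. I am confident that substantial retrieval will lower the ratio relative to vehicle-treated cells from the same animal, although not necessarily in proportion to the Bsep removed. That is the readout this functional screen needs.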